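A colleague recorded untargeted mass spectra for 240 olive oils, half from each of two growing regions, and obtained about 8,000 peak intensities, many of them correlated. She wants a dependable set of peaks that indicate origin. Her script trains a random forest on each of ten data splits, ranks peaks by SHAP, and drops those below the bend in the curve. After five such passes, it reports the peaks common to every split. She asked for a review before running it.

Change the ranking first. A peak that misses one knee is lost, so SHAP's fluctuations could empty your list while accuracy looks normal. Within each split, average Gini importance over about 20 forests with different seeds and validation subsets, then cut and intersect. This tends to reproduce better, although experience varies between labs, so compare both metrics' selection frequencies on identical splits. Also save every pass. If the regions separate easily, a few peaks will sustain accuracy while pruning discards other informative ones, so examine earlier lists before accepting a tiny one.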